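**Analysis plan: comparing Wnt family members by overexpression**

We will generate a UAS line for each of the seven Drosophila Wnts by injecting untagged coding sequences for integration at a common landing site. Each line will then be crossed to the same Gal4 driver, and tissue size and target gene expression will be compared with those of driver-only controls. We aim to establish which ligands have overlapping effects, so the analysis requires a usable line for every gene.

Standard pUASTattB could leave gaps in the panel, since its untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 constructs can kill injected animals without Gal4. Death might reflect the promoter's own basal activity or its stimulation by neighbouring enhancers. Extra embryos, diluted DNA and cooling do not overcome it.

As Wg outcomes vary by laboratory, we will count larvae, pupae, adults and founders from 200 to 300 embryos per construct alongside a matched harmless control. Heavy excess death without founders will trigger redesign. From the outset, we will use pJFRC81-Insulated-GGA at ZH-86Fb, which yields lines for all seven.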